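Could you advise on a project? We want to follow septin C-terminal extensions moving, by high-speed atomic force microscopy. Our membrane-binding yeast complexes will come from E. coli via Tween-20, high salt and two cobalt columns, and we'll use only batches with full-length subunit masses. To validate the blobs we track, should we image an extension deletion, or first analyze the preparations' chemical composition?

Most people would worry about proteolysis, but your mass check covers that. My concern is that you'll recognize your target purely by its form, which other things can share. Plant geminivirus particles consist of two fused shells, for instance, yet unfused pairs look so similar that defective mutants can be scored as normal.

Your false pairs may be lipid clusters. Septins apparently bring E. coli lipid through purifications like yours, spaced as regularly as domains, though the evidence is indirect. You could report merging lipid as extensions making contact, and a deletion would abolish the blobs either way.

Do the chemistry first, on every construct you'll film. Extract with chloroform and methanol, include a buffer blank, and look for phospholipids and residual Tween. If you find lipid, try washing the resin-bound protein with CHAPS, remove the detergent, and recheck lipid and complex integrity before tracking what remains.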